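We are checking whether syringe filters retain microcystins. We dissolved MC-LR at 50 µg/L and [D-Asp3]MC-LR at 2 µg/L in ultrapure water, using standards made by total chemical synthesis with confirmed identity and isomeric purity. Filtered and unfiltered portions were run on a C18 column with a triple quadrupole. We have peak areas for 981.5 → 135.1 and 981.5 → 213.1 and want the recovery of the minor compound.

Start with what makes the peak. Its area S counts everything that elutes in the window and gives the selected precursor and fragment. Assuming an equal response k,

S = k(A + I),

where A is the analyte concentration and I is that of any coeluting isomers. Calibration returns A + I, so the fractional overestimate is I/A.

In biological extracts dominated by MC-LR, I can matter. MC-LR may be accompanied by dmAdda variants, which lack an Adda backbone methyl, can coelute with [D-Asp3]MC-LR, and give both 135.1 and 213.1. Such extracts call for quantifying on 539.3 and qualifying on 375.2.

These solutions, however, contain only two isomerically pure synthetic compounds in water. Nothing supplies those variants, and MC-LR itself has a precursor 14 Da heavier. Therefore I = 0 and S = kA, despite the large excess of MC-LR.

Within the linear range, k cancels between portions:

Recovery (%) = 100 × S(filtered)/S(unfiltered).

Use the 135.1 areas you already have, and confirm identity as usual by retention time and the 213.1 ion ratio.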